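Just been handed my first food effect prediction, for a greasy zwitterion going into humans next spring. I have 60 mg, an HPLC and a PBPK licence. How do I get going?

Start by measuring fasted and fed biorelevant solubility, with and without oleic acid and cholesterol, then build a simple PBPK model around it. A greasy compound is likeliest to show a positive food effect if the dose outstrips its fasted solubility, and 60 mg is enough to assess that.

Oleic acid can lower a greasy zwitterion's fasted solubility and move fed solubility either way with pH, so standard media may overpredict fasted exposure and understate the food effect. Yours may differ, so measure both versions.

- Before weighing anything, collect the planned doses, formulation, pKa values, logD, permeability, protein binding, clearance and animal PK. Ask whether your batch matches the clinical solid form, since amorphous material can flatter solubility.
- Allow 3 mg for HPLC standards and recovery checks, as greasy compounds stick to filters and plastic.
- Make supplemented FaSSIF with 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, and FeSSIF with 6.5 and 0.72 mg/mL. Combine with the taurocholate and phosphatidylcholine in ethanol, evaporate and redisperse in buffer.
- Spend about 30 mg on solubility in FaSSGF, both FaSSIFs at pH 6.5, and both FeSSIFs and buffers at pH 5.0, 6.5 and 7.0, plus FeSSIF-V2 if material allows. Use duplicates of roughly 1 mg in 0.5 mL in glass at 37 °C, adding more if it all dissolves. Sample at 4 and 24 hours, spin at 15,000 g for 15 minutes, and record the final pH.
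- Use 10 mg for a small gastric-to-intestinal transfer test if solubility is much higher in acid, since precipitation may then matter.
- Keep the rest for repeats, XRPD and any missing pKa or Caco-2 measurements. Calculated values are often poor for zwitterions.

Matching pH matters because FaSSIF and FeSSIF differ in pH as well as bile, so their ratio alone can mislead. For a first read, divide dose by the lower FaSSIF solubility. Below about 250 mL, a large solubility-driven effect is unlikely, while several litres makes one a real prospect.

In the model, enter both pKa values and check against animal IV and oral data. Fit bile partitioning separately to the standard and supplemented pairs (fasted pH 6.5, fed 5.0), since the usual equation ignores composition, and check the fits at the other pH values. Simulate fasted and high-fat conditions with each across the dose range, varying solubility, permeability, particle size and precipitation. Working through the vendor's food effect example first will save time.

Report a direction and a range covering both fits, provisionally favouring the supplemented one, since the magnitude is much less reliable. If that range would change the clinical plan, request material for a fed/fasted crossover in pentagastrin-pretreated dogs. Either way, ask now for a fed arm in the first human study.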